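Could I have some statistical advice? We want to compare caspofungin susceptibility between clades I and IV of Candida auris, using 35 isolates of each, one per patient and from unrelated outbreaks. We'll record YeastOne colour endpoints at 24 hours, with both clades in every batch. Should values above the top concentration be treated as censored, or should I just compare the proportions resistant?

Repeated sampling of one strain often undermines these comparisons, but your separate patients and outbreaks address that.

Both analyses, though, assume that a marker of metabolism tracks growth equally well in each group. Cells can stay metabolically active under inhibition, and if one group does so more visibly, a difference in the marker masquerades as a difference in drug response.

Your marker is the pink dye. Some wild-type C. auris turn the full caspofungin row pink even though growth is reduced. This is known in clade I, although evidence on other clades is thin. You could conclude wrongly that clade I is more resistant, and censoring would only formalise the mistaken readings.

Fix the endpoint in your analysis plan. For all-pink rows, have readers blinded to clade use a magnifying mirror and record the lowest concentration with about 50% less growth than the control, regardless of colour. Validate this against reference microdilution, and censor at the top only when no well meets it. Alongside, record micafungin and anidulafungin by colour, and sequence FKS1 wherever either exceeds 0.25 mg/L before claiming a difference in resistance.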